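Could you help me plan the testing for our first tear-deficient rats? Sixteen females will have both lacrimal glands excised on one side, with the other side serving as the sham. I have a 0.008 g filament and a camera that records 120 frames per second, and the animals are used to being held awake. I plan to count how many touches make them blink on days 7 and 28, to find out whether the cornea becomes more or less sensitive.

A simple count could give you the wrong direction on day 7. Excised eyes may then blink less than sham while you press, yet blink so frequently when you withdraw that the total suggests hypersensitivity. Build your plan around keeping those two responses apart.

**Start with a pilot.** Try a one-second hold and a half-second window after withdrawal. These values have not been tested, so finalize them on coded videos, with a window brief enough that spontaneous blinks rarely intrude. Make sure sham eyes react to around half the touches, leaving room to detect a rise or a fall.

**Record each session.** Frame the tip and lids together and press each central cornea ten times with the same hold. Film matching periods without stimulation to see how much blinking dryness alone produces.

**Score by blink onset.** Identify first contact and loss of contact on every touch, as a fixed timer from contact can run past the withdrawal. Lid closure starting between them is a pressure response, even when it ends the contact. A new closure in the following window is a release response. Assign the touch to pressure only, release only, both or neither.

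**Report three values per eye on both days.** Add the pressure-only and both categories, divide by valid touches, and multiply by 100. That is your sensitivity score. Convert the release-only count to a percentage in the same way. Their sum is the combined score, in which no touch counts twice.

**Draw your conclusion from the pressure score.** If it is below sham while the combined score is above, report a diminished pressure response with more release blinking, without attributing the latter to pain or artifact. Epithelial nerve staining would be a useful comparison, though it cannot prove cause. Spontaneous blinking and capsaicin tests cannot confirm the score, since they may move the opposite way.

The evidence for this pattern is thin and comes from males, so use the separate scores to see whether your females show it.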